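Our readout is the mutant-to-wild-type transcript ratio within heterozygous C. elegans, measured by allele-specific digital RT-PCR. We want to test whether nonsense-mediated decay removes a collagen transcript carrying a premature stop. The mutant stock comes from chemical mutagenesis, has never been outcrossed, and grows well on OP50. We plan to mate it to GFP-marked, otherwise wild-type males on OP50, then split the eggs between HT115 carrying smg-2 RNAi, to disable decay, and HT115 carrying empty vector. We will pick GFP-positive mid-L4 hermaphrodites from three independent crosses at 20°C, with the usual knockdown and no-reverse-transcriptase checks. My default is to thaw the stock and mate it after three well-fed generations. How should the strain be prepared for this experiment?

The quantity of interest is the change in the mutant-to-wild-type ratio when smg-2 is knocked down. A stock that has never been outcrossed probably carries hundreds of other mutations, so its preparation depends on whether any could create or conceal that change.

Consider first mutations acting in trans. GFP selects cross progeny, which have a wild-type paternal copy of every chromosome, including the X in hermaphrodites. Recessive defects in decay or RNAi are therefore complemented, and zygotic expression has until L4 to replace any deficient maternal contribution. A dominant modifier would be shared by both treatments. It would have to nearly abolish decay or RNAi to conceal the response, which requires a rare kind of allele, and failed RNAi would show in the knockdown check.

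Next, a linked variant could lower transcription of the mutant allele. This would shift the ratio by the same factor in both treatments and cancel in the comparison. A second lesion provoking decay of the same transcript would not cancel, but at roughly one mutation per few hundred kilobases, a small collagen gene has about a one percent chance of any second hit, and far less of a truncating one. Outcrossing would not realistically separate such a lesion anyway.

Collagen expression also oscillates with the moulting cycle, so background effects on developmental timing could alter abundance considerably. However, both alleles are measured in the same stage-selected animals, so their shared oscillation divides out.

Finally, thawing and diet could affect physiology. Three fed generations allow recovery, and any remaining parental effect is shared because the eggs are split after mating. Both groups also make the same move from OP50 to HT115.

None of these risks justifies weeks of backcrossing, and a reproducible rise in the ratio under smg-2 RNAi would support removal by nonsense-mediated decay. The stock should be thawed, grown for three well-fed generations and mated as planned, without outcrossing.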